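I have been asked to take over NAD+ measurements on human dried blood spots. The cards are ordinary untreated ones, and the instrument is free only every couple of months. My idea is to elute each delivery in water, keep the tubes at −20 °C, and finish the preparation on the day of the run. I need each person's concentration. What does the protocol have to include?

Two volumes of acetonitrile must go into each eluate before it is frozen, so 100 µL gets 200 µL, making 67%. In water alone, measured NAD+ climbs to between about 1.5 and nearly 3 times its starting value over the wait I have in mind. I could not even call such a result a minimum, and someone with low NAD+ might pass as normal. Early acetonitrile prevents that climb, whereas acetonitrile on the day of the run leaves it in place.

Eluates from DMPK-B cards do not rise in water, so those cards, kept at 4 °C, are an option for future collections.

To check my own handling, I will split eluates from a few donors, measure one portion at once, and freeze the others with and without solvent for the full wait. I want 85–115% of the immediate value. I will include fresh blood, since untreated cards read about a quarter low from the outset.

Any tubes I inherit that were stored in water will be replaced from spare spots with validated storage or from new collections. Everything new gets acetonitrile on the day of elution.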